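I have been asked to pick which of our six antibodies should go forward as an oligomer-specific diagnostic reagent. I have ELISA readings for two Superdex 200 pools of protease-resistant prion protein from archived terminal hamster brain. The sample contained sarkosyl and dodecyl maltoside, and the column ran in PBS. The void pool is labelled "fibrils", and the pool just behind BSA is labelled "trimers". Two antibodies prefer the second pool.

My choice depends on whether those are really trimers. Large prions apparently cling to the resin until the sample's micelles free them near BSA. Micelles can dominate light scattering too. Late-disease particles are mostly hundreds of kilodaltons to megadaltons, although small oligomers can predominate early or after in vitro amplification. Labs' findings vary, so I will check the load and both pools on velocity gradients with monomer and size standards, including a gradient containing detergent. Real trimers will stay near the top. These pools alone cannot establish that any antibody is oligomer-specific.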